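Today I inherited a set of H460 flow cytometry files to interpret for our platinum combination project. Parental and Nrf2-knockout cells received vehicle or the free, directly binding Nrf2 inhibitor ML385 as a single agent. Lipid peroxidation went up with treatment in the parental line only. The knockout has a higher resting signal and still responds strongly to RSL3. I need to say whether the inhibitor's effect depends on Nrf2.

I will compare the treatment effect between genotypes, using each line's own vehicle and showing baselines beside fold changes. A knockout can mislead when it also slows the reduction that activates a prodrug. Evidence for that in Pt(IV) compounds is mixed, and I would check one by measuring uptake and release. These cells received ML385 itself, however, so there is no activation step to lose. RSL3 shows that the signal could have climbed. If the difference holds across biological replicates, I will report that it supports an Nrf2-dependent effect.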